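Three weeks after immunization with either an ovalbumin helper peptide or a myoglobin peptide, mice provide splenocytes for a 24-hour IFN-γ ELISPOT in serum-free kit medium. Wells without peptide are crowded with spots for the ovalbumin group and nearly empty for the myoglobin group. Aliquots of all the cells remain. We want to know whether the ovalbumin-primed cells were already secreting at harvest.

The usual first move is to equate background with prior activation. But background is B = A + M, where A counts already active cells and M counts additional cells triggered by the medium. Because M depends on priming, another group's empty wells cannot establish that it is zero.

Therefore, assay every animal's cells simultaneously in kit medium and protein-free base RPMI, which supports 24-hour recall. Both share A, so B(kit) − B(RPMI) estimates M, provided matching-peptide minus no-peptide counts survive in RPMI. If background collapses there, adopt RPMI throughout. Any remainder suggests prior activation without proving it.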